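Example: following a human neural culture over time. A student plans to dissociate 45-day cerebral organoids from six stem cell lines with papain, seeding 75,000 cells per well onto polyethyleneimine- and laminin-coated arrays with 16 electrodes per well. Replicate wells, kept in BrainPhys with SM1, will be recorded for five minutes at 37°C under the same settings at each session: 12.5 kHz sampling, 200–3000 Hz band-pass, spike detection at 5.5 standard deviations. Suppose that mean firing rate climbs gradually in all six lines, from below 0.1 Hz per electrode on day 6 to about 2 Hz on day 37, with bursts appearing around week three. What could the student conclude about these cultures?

The first consideration is whether the threshold crossings are spikes. Gaussian noise exceeds 5.5 standard deviations in about four of every hundred million samples, giving roughly 0.0005 false events per second at 12.5 kHz. That is thousands of times below 2 Hz. Real interference has heavier tails and could contribute to the day 6 floor, but it would have to grow steadily for a month across all six lines and begin bursting in week three. With unchanged settings, that is unlikely.

Preparation also does more than deliver cells to the electrodes. Papain cleaves surface proteins, and trituration removes neurites and synapses, so the early silence partly reflects injury. Polyethyleneimine can be toxic if poorly rinsed, but substantial toxicity would cause cell loss and faltering activity. Laminin promotes outgrowth and migration as well as attachment, which can improve electrode contact. These effects contribute to the rise, although surface proteins recover within days and better contact alone poorly explains weeks of increase together with a new firing pattern.

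Finally, BrainPhys and SM1 support activity and maturation, while feeding, evaporation and moving the plate can shift firing. Recording at 37°C controls temperature, and the remaining disturbances should mainly cause fluctuations between sessions in routinely fed cultures. They are unlikely to generate a sustained increase of more than twentyfold.

The student could conclude that all six lines yield viable, spontaneously active neurons whose cultures mature functionally after replating, with bursting consistent with developing networks. This describes the dissociated cultures, including their regrowth and recruitment of active cells, and does not establish the activity of the intact organoids. Synchrony across electrodes and sensitivity to glutamate receptor blockers would support the further claim that the bursts are synaptically driven.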